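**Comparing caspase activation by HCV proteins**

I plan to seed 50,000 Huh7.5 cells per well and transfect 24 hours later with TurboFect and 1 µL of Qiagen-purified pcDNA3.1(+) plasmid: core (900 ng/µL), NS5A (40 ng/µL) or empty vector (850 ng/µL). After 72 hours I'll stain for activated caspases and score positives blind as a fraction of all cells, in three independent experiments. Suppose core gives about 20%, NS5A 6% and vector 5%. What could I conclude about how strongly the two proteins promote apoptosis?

Let's first write down what each well receives. One microlitre gives us 900 ng of core plasmid, 850 ng of vector and only 40 ng of NS5A plasmid. That is about 22 times less NS5A DNA by mass, and the gap in copies is somewhat larger because its insert is longer. With a fixed TurboFect volume, we also change the reagent-to-DNA ratio substantially.

Could that explain the result? We score all cells, so the signal depends on how many express the protein. Core adds 15 percentage points over vector, while NS5A adds one. Suppose, for illustration, that core reaches 45% of cells and NS5A reaches 3%. Both would then activate caspases in about a third of their recipients. Delivery need not scale linearly with DNA, but a 22-fold shortfall could readily produce a gap of that order through fewer expressing cells and less protein per cell.

We might also wonder whether core's signal is just transfection toxicity. However, the vector dose is within about 6% of the core dose, which is far too small a difference to explain 20% against 5%.

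We can conclude that core increases caspase activation under these conditions, consistent with promoting apoptosis. We cannot conclude that NS5A is weaker or inactive. We should concentrate or re-prepare the NS5A plasmid, transfect equal plasmid copy numbers with total DNA and TurboFect held constant, and score activated caspases among cells that stain for each protein, ideally using a shared tag to compare expression levels.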